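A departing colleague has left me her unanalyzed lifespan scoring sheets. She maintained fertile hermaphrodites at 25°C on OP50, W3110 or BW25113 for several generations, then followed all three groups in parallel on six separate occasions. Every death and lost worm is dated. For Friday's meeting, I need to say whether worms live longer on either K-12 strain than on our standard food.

The test needs choosing before I draw any curves. Any K-12 advantage here probably comes from fewer young adults dying, with the oldest worms lasting about equally long. Logrank would mix that early signal with late deaths that show nothing or point the other way, and I could overlook a couple of days of mean lifespan.

So I am committing to survival-weighted Wilcoxon today. For each strain against OP50, I will call `survdiff(Surv(day, dead) ~ food + strata(occasion), data = pair, rho = 1)` and apply a Holm correction to the two p-values. My slide will also carry the `rho = 0` logrank results, whatever they show.

Someone will ask how big a benefit we can exclude. I must answer from the confidence interval for the difference in Kaplan-Meier means, because a nonsignificant logrank sets no such limit.

I also want the ages at 75% mortality and a log-scale plot of daily death rates. If the lines separate early and then meet, repeat after repeat, my conclusion will be that the food lowers early mortality.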